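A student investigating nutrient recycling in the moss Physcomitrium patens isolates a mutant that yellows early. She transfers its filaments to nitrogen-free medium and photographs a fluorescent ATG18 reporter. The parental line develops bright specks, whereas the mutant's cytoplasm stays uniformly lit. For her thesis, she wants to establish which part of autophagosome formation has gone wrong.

**1. How do specks and uniform signals arise?**

Specks appear when many tagged molecules gather in one place. Uniform light can come from soluble molecules or from molecules distributed among tiny membranes. Photographs alone could therefore make a later defect resemble failed recruitment.

**2. What should she measure before naming the step?**

She should starve both lines exactly as before, homogenize them cold without detergent, clear debris and collect membranes by ultracentrifugation. She then blots lysate, supernatant and pellet for ATG18, ATG12–ATG5, and membrane and soluble markers. Dividing the mutant pellet's target/membrane marker ratio by the parent's gives relative association. She also measures ATG8–PE early in starvation on a 13% gel with 6 M urea, using an atg5 null to identify the band.

**3. What would more pelleted ATG18 but less ATG8–PE mean?**

With totals unchanged, the block would probably lie after membrane association and at or before lipidation. Failed recruitment should instead deplete the pellet. She would still need flotation to test for aggregates and immunoelectron microscopy to learn where the protein sits.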